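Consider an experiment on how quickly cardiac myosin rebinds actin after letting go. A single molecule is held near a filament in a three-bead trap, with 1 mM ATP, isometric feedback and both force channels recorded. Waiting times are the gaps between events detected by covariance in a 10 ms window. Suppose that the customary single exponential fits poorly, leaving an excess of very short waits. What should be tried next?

Each wait is defined by the absence of a signal. Whenever a signal can drop out while the underlying state persists, its dropouts enter the data as short intervals, where they resemble a second, faster process.

In this assay, the signal is low covariance. During feedback it can be interrupted for a few milliseconds even though myosin remains on actin, possibly because a change in the protein's shape shifts both beads at once. Such interruptions would fill the first bins of the histogram. Adding a second exponential might improve the fit while suggesting a rapidly rebinding state that doesn't exist. Deleting all short waits, however, would erase that state if it did exist.

The next step is therefore to sort the gaps using motor-bead force. Work from the candidate list before any events have been removed, and estimate baseline force and noise from nearby long unbound periods. Where a gap is under twice the window, here 20 ms, and force does not come back to baseline, treat the flanking events as one attachment. Keep the gap if force does come back. Then rebuild the histogram. Gaps near zero load remain ambiguous, as do those too brief for the feedback to unload the bead, so measure that relaxation time and make no claim about rebinding faster than it.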